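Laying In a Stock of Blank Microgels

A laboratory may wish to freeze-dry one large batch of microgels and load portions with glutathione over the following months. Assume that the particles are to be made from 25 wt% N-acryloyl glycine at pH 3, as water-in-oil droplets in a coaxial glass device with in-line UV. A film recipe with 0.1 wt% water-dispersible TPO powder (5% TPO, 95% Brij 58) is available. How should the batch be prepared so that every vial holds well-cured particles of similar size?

The most consequential choice is to use a hundredth of the film recipe's initiator. At 0.1 wt% powder, the standard deviation of particle size is more than half the mean, and every vial inherits that spread. At 0.001 wt%, it can be held to about 5% of the mean. The difference is thought to come from the surfactant disturbing droplet formation, although other causes remain possible.

For 50 g of feed, use 12.5 g of monomer and 0.50 g of a freshly prepared 0.1 wt% powder dispersion. Pump it at 60 µL/h into oil flowing at 2400–3600 µL/h, and illuminate for about 20 minutes. This converts more than 90% of the monomer.

Resist diluting the monomer to stretch the supply. At 25 wt%, droplets gel cleanly in about 15–30 minutes. At 10 wt%, 15–20 minutes leaves debris and turbidity even with 0.01 wt% powder, which points to incomplete gelation on appearance alone.

Examine an early sample, lengthen the exposure if necessary, and then make the full stock at 0.001 wt%.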